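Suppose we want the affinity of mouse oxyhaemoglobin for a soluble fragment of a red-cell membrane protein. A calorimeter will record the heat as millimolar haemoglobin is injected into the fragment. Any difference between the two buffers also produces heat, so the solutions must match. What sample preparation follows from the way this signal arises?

Most people would dialyse both overnight in plain PBS. But binding heat requires two active proteins, and that treatment can abolish binding between concentrated human oxyhaemoglobin and one version of the receptor HpuA, even at 4 °C. Which one fails is unknown, and the mouse pair cannot be presumed safe.

It follows that both need protection. Include 1 mM β-mercaptoethanol throughout dialysis, a precaution drawn from experience alone, and subtract a haemoglobin-into-dialysate blank. If reductant is unsuitable, gel-filter both and promptly titrate the fragment into dilute haemoglobin.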